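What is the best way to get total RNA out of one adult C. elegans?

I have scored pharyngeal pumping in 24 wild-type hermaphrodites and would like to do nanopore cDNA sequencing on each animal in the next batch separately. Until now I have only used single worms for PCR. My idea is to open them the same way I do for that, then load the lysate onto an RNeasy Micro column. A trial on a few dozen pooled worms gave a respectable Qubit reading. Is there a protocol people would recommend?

Best answer:

Keep the column, but leave your PCR lysis out altogether and put the live worms straight into a bead mill. A warm soak in detergent and proteinase K can take RNA from the top of the integrity scale to around the middle while the Qubit reading stays much the same. The likely explanation is that nucleases have time to work as the animal slowly comes apart, although that has not been pinned down. Milling or shredding afterward cannot undo it. Milling alone gives similar recovery and essentially intact RNA.

I would start with these conditions and tune them.

1. Give each worm its own mill-safe tube holding 350 µL of RLT, 1% beta-mercaptoethanol and one RNase-free 5 mm steel bead. The guanidine stops nucleases as the tissue breaks.
2. Wash the worm, carry it over in as little liquid as possible, and make sure it has left the pick.
3. Without waiting or heating, shake in a TissueLyser at 20–30 Hz for two 2-minute rounds at room temperature, reversing the rack between them.
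4. Clear the lysate for 3 minutes at top centrifuge speed.
5. Either freeze the supernatant at −80°C or add an equal volume of 70% ethanol and proceed through the column. Elute in the least volume allowed.

Rehearse on triplicate pools of roughly 30 animals, and run capillary electrophoresis as well as the Qubit. You want crisp ribosomal peaks and an RNA Quality Number of at least 8. If you see carcasses or recover little, extend the milling or use smaller beads. If the traces look degraded, work faster and limit warming.

Let the sequencing staff know that individual extracts are too dilute for dependable routine checks. What little direct integrity evidence exists comes from pools, so carry a control pool through the real run and judge each worm by its cDNA size distribution and gene-body coverage.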